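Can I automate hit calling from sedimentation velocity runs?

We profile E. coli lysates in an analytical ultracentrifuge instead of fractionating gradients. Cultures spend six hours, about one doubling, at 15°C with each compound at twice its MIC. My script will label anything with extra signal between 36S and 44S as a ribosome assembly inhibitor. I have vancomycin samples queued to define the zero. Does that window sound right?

The window will catch 50S precursors, but your zero may have signal in it. That long in cold vancomycin can generate a roughly 40S particle, possibly because cells lyse, and changing instruments won't distinguish it. This isn't widely documented, so compare vancomycin against solvent, and use solvent as your baseline.

Have the script report candidates only. Then use radiolabeled uridine and preparative gradients to check that each particle arises within minutes, carries assembly factors such as DeaD, and converts into mature ribosomes after washout. If vancomycin lights up your window, compare shorter treatments.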